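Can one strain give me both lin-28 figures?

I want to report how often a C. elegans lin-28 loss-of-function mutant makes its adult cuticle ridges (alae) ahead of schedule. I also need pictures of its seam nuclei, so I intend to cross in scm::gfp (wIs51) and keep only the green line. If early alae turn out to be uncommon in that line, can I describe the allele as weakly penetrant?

You would need a nongreen line to justify that description, so keep one from the same cross.

In another precocious mutant, the lin-42(ox461) null, wIs51 all but abolishes early alae, although virtually every unmarked animal has them. Whether lin-28 responds that way is unsettled. If it does, your low penetrance would reflect the transgene and understate the allele. Looking at the marker in wild type won't help, because those worms have no early alae to lose.

Hatch the marked and unmarked lin-28 siblings onto OP50 bacteria in parallel at 20°C. Keep them sparse and fed, so that starvation cannot confuse the comparison. Take 20 or more of each at the same molt, the one at which the unmarked mutant makes its early ridges. Using differential interference contrast, classify each animal's alae as absent, partial or complete. Then compare the share with any ridges and the share with complete ones.

Agreement on both rules out a large marker effect, and the green line can supply both figures. If they disagree, report penetrance from the unmarked siblings.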